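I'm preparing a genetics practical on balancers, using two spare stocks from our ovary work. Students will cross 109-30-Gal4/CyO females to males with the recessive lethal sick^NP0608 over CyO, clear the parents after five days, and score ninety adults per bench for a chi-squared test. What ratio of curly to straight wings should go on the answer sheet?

You're borrowing a research tool to stand in for a normal chromosome. Stocks kept for one talent can be deficient in other ways, and the deficiency then looks like a property of whatever is being studied. In some fly cell lines, clock proteins reach the nucleus late, probably because an import factor is scarce, and this is easily read as the clock's own timing.

Your stand-in is the driver, an insertion that can impair the gene around it. Students expecting sixty curly and thirty straight could mistake its effect for dominant lethality of the other chromosome, or for a botched cross.

As it happens, 109-30-Gal4 sits in *sickie* (*sick*) and fails to complement sick^NP0608. Expect essentially all ninety to be curly, though an occasional survivor can't be excluded. Label the driver as a *sick* mutant, and either teach this as a complementation test or change one parent. If you want 2:1, pilot the replacement pair and confirm that about a third have straight wings before preparing the class vials.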